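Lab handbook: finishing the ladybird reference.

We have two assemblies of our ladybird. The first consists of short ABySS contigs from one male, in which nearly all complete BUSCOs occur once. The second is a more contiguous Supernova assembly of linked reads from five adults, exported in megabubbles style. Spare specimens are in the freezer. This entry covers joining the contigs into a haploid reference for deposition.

1. Set the megabubbles file aside. It holds both haplotypes, which scaffolding can install as separate loci. Even with clean contigs, expect many or most complete BUSCOs to become falsely duplicated.
2. Sequence one adult and export with pseudohap2. Keep one output file, because the pair represents the genome twice.
3. Check it for duplicated BUSCOs, half-depth regions and length above a single-individual k-mer estimate, since extra alleles can survive export.
4. If these indicate leftover alleles, run Purge Haplotigs and recheck.
5. Scaffold, then repeat BUSCO to catch added copies.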